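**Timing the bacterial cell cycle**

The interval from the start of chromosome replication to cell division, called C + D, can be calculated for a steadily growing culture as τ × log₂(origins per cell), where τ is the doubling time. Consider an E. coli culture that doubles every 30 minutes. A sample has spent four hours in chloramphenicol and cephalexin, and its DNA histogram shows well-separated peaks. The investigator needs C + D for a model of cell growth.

Most people would insert the mean chromosome count directly. However, initiation outlasts translation in chloramphenicol, and the additional rounds finish, leaving clean peaks. A count inflated by a quarter would lengthen C + D here by about ten minutes, so this sample supplies only an upper bound.

Instead, give fresh exponential cells rifampicin (300 µg/ml), which stops initiation sooner, plus cephalexin (36 µg/ml). After about four hours, use their mean chromosome number in the formula. Findings differ among laboratories, so check the excess by testing both treatments on one divided culture.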